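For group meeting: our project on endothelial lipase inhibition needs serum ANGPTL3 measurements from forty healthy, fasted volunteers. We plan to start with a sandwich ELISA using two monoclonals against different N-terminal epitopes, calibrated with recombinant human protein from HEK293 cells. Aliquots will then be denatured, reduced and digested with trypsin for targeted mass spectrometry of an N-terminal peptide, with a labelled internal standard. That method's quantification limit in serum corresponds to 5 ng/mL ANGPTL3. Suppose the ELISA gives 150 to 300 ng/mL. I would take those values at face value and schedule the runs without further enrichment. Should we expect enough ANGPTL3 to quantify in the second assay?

How much room is there? The ELISA range is 30 to 60 times the mass spectrometry limit. That limit is already stated for serum, so matrix suppression should be accounted for. The concentrations are also plausible for healthy adults.

Could the calibrator behave differently from the serum protein? Yes, somewhat. ANGPTL3 forms oligomers, gets cleaved and associates with ANGPTL8, and the recombinant preparation may have a different mix of forms. That could change the signal per molecule. But HEK293 cells give broadly human processing, and two distinct epitopes mean the sandwich does not depend on oligomers to form. I can imagine a severalfold bias. I see no good reason for a thirtyfold overestimate.

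Do the assays see the same part of the protein? Both target the N-terminal region. Cleavage that releases the C-terminal domain should therefore leave both with something to measure. Denaturation and reduction should break up complexes before digestion. If ANGPTL8 hides an antibody epitope, the ELISA would read low, which leaves more protein for the second assay. Fasting also keeps ANGPTL8 low.

What about the peptide itself? Glycosylation or incomplete digestion could reduce recovery, and a labelled peptide would not correct for digestion losses. Still, nearly 97% would have to go missing to bring the lowest sample to the limit. Nothing here suggests that. Interfering antibodies might inflate an occasional ELISA result, but hardly all forty.

Yes, I expect enough ANGPTL3 to quantify, and I am fairly confident of that even if the two assays disagree somewhat in absolute value. Schedule the runs as planned, without further enrichment.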